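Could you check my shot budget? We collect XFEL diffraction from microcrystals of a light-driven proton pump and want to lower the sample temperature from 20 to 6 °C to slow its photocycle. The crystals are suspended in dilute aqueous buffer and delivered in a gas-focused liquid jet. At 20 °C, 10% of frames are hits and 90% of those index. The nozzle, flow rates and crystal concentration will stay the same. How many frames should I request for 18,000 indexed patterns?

Request about 200,000 frames, which is 18,000/(0.10 × 0.90), plus your normal reserve.

Cooling would change this budget if you were extruding lipidic cubic phase. That medium can stiffen, emerge wider and gather into lumps under the pulses. The longer beam path can roughly double the hits, giving more indexed frames even though overlaps lower the fraction that index.

Your crystals travel in a watery jet, with no lipid matrix to stiffen and pile up. Use your warm rates, and confirm them on the hit monitor as usual.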